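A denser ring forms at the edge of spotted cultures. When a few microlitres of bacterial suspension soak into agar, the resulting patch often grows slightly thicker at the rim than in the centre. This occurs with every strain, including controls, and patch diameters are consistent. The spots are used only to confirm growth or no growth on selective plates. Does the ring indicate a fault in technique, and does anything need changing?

The ring is normal, and nothing needs changing. As the drop dries and soaks in, liquid flows towards its edge and carries cells with it, much as a coffee stain forms. Cells at the rim also have better access to fresh nutrients, so they grow more thickly.

It has no bearing on a growth or no growth result, so keep scoring the spots against the controls as usual.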